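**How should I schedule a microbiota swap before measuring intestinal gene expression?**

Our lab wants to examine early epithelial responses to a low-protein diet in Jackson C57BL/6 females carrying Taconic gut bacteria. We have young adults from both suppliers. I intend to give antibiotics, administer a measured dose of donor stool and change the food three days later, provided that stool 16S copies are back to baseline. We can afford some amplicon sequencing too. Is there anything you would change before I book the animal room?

**Best answer**

Most people choose gavage for its controlled dose, but it takes about a week to produce a donor-like community. Your diet would begin midway through colonisation, and using caecal contents would not speed things up. Your qPCR would miss the problem because bacterial load returns within days even in mice given nothing.

For your colonies, sharing a cage gets you there in roughly one day. Here is what I would do.

1. Bank faeces from both colonies before treatment.
2. Put recipients on ampicillin and neomycin at 1 g/L each, plus vancomycin at 0.5 g/L, in their water for seven days. Follow with a day of plain water.
3. Move each into a fresh cage with one untreated Taconic female of the same age. Autoclave the bedding, food and water.
4. Leave them together, collecting pellets on days one and three and then weekly. Day three is reasonable for your diet change.
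5. Decide for all groups whether donors stay and share the diet. Stability is unknown if you separate them before two weeks.
6. Define markers from untreated animals by summing each variant's log2 donor-to-recipient abundance fold change and log2 prevalence ratio. At adjusted abundance P below 0.05, values above 4 indicate donor markers and values below −4 indicate native ones. You want donor-marker counts close to the donors' own, with few natives.
7. Run an antibiotics-only group, and calculate unweighted UniFrac distances to concurrent untreated mice from each supplier. Failing to find a difference does not establish a match, and recipients may drift back later.

If you must gavage, dose two days running, wait a week or more and sequence. Pilot each direction for four weeks, since a transfer that works one way can fail completely the other way despite antibiotics. Don't rely on co-housing to fix that. Its known advantage is mainly speed.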